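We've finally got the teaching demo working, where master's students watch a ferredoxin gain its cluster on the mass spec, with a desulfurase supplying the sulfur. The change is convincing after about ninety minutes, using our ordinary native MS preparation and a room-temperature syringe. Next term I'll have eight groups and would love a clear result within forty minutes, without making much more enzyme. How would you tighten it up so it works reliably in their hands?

Start with temperature and buffer. You need a little over twice the speed, and going from room temperature to 35 to 37 °C may provide most of that without extra enzyme.

1. Incubate sealed reactions in a heat block and spray samples at 0, 10, 20 and 35 minutes. Check beforehand that the ferredoxin tolerates this, and use 30 °C if it clouds.
2. If you use ammonium acetate, try 200 mM ammonium formate instead, since acetate inhibits the common bacterial desulfurase IscS. The gain with your proteins is uncertain, so time both side by side. Check that the complete mixture is near pH 8, because cysteine hydrochloride acidifies it.
3. Try doubling the cysteine, with about 1 mM fresh DTT. Keep iron modest, as excess gives adducts and precipitate.
4. Halve the reaction volume with the same amount of enzyme, which doubles its concentration for free. Back off if +32 Da sulfur adducts crowd the spectrum.
5. Reduce the apo ferredoxin beforehand, and freeze single-use protein aliquots from one tested batch. Make the iron fresh and keep everything oxygen-free, so students only add cysteine to start.

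Rehearse with a novice, aiming for a clear result at thirty minutes to leave some slack. Stagger groups sharing the instrument, and keep a finished sample and a no-enzyme control ready.

If it is still slow, run the reaction in Tris and spin-desalt each sample anaerobically, or hand out reactions started before class alongside an apo reference.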